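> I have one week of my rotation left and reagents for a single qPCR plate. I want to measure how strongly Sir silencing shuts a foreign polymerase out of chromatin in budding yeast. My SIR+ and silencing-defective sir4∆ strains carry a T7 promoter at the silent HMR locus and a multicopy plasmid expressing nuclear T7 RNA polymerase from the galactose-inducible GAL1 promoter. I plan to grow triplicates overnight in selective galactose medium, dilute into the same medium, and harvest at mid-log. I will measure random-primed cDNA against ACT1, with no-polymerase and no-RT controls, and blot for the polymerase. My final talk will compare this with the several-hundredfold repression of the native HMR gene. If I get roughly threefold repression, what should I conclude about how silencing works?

Threefold would tempt you to say that Sir chromatin is only a weak physical barrier, so that most native repression must act on something specific to polymerase II. Whether that follows depends on what else could produce a small ratio.

Contaminating DNA or background transcription could inflate the SIR+ signal, but your no-RT and no-polymerase controls cover those. Unequal polymerase expression should show on the blot. T7 transcripts lack normal caps and may be unstable, but that should affect both strains similarly, and random priming avoids any need for a poly(A) tail.

The induction schedule is harder to dismiss. A multicopy GAL1 construct left on overnight supplies abundant polymerase through several cell divisions. Each round of replication briefly disturbs the chromatin, giving the polymerase a chance to enter, and repeated transcription could then hinder silencing from reassembling. Meanwhile, the open promoter in sir4∆ may already be saturated. You could therefore get threefold even if intact silent chromatin excludes the polymerase very well. Your controls would all look fine, and the native gene's several-hundredfold figure comes from a locus facing no such challenge. I consider this a serious risk, though I cannot predict its size.

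You can test it within the week by letting the polymerase arrive after silencing is established. Grow the same triplicates in selective raffinose medium, add galactose, and harvest at about an hour, alongside your overnight cultures. Raffinose matters because glucose would delay induction. Two strains, two schedules and three cultures, with two amplicons in duplicate, take 48 wells, leaving half the plate for controls. Include the early samples on your planned blot.

Much stronger repression after the pulse, with a clear sir4∆ signal, would mean that silent chromatin can block T7 but that prolonged or abundant polymerase overcomes it. Threefold under both schedules would support a modest barrier to this enzyme. From the overnight result alone, tell your audience only that Sir reduces T7 transcript levels threefold under sustained overexpression, and draw no conclusion about a mechanism specific to polymerase II.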